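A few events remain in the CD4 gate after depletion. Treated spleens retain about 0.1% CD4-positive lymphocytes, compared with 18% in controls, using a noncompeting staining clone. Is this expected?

Yes, that's expected. Going from 18% to 0.1% is about 99.4% depletion by frequency, which is very good, and your noncompeting clone means that epitope masking isn't flattering the result.

The remaining events are usually a mix of a few surviving T cells, CD4-positive dendritic cells or other non-T cells, and background. If you want to know which, gate on live, single, CD3-positive cells and compare with a CD4 fluorescence-minus-one control. Report absolute numbers per spleen alongside the percentages.

There's no need to raise the dose, so carry on. If the experiment runs beyond a week or so, keep dosing weekly and check again at the endpoint, including the tissue you care about, since depletion there can be less complete than in spleen.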